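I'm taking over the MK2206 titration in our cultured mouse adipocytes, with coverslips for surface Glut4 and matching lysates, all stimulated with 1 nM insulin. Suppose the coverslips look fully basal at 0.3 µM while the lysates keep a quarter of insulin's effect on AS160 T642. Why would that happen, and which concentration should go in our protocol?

MK2206 can shut down translocation in such cells while only partly lowering T642 phosphorylation. Nobody knows why. Perhaps translocation needs a threshold level, or the band includes background or AS160 unconnected to Glut4. Regardless, leftover signal doesn't prove leftover function, and erasing it could take needless drug.

Not every lab sees this, so I'll repeat the paired measurements. Before attributing the block to Akt, I'll check that inhibitor-resistant Akt2-W80A reverses it without altering drug-free translocation. If 0.3 µM remains the lowest fully blocking concentration, it goes in the protocol.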